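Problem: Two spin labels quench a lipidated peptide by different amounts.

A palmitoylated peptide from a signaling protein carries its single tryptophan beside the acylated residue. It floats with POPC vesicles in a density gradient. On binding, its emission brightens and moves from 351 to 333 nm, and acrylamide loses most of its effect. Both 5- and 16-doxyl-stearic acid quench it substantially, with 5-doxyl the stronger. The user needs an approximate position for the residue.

Diagnosis: Unequal quenching is the expected result of having labels at different depths. The comparison becomes misleading when an anchored peptide responds to 16-doxyl alone, since that mobile group can probably reach a tryptophan lying in water at the surface. Here both probes quench, as they should for an inserted residue, and the remaining observations agree with insertion. Conventional depth analysis applies.

Action: Subtract vesicle blanks and correct the intensities for dilution and any inner-filter absorption. For each probe, plot I₀/I, the intensity without quencher divided by that with it, against the probe's concentration in the membrane. Use membrane concentrations because the two fatty acids may partition differently. Fit the linear region to I₀/I = 1 + Ksv[Q], where [Q] is that concentration, and compare the slopes, Ksv.

Assign the tryptophan to the neighborhood of the stronger quencher. In this case it lies in the upper acyl chain region, below the headgroups. Report a zone, since both the labels and the residue move.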